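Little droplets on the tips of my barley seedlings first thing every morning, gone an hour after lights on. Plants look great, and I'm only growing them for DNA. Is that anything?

That's guttation, and it's normal in healthy, well watered barley. Overnight, with the stomata closed, root pressure pushes a little sap out through pores at the leaf tips, and it dries once the lights come on.

It won't affect your DNA, so carry on as you are. Just blot any wet leaves when you sample, so they don't ice up in the tube.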